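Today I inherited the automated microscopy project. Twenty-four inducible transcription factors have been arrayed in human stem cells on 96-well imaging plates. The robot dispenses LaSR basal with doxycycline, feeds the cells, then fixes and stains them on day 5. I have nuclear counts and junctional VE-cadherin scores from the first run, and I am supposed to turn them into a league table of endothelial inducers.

What would a dark well actually tell me? The cells stayed where they were seeded and saw just one induction medium. SOX17 can look almost inactive that way, although sparse replating could turn close to half its cells positive. ETV2 could score about three times higher in plain DMEM/F12. Better segmentation would recover neither.

So I need another run before making the table. Each factor gets LaSR basal, mTeSR and plain DMEM/F12, with identical growth factors and prior maintenance, plus uninduced wells. I will make twin plates. One stays undisturbed. On day 2, I will treat the other with Accutase and transfer cells to laminin-511 fragment at about 18,000 cells/cm², keeping doxycycline and adding 5 µM Y-27632. For a 0.32 cm² well, that means about 5,800 cells.

I will read VE-cadherin, CD31 and CD34 individually, since they need not agree, and list every factor alongside its best condition.

Replating is mostly documented for SOX17, and some lines manage without it. If it helps ours, I will compare sparse and dense transfers before crediting density.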